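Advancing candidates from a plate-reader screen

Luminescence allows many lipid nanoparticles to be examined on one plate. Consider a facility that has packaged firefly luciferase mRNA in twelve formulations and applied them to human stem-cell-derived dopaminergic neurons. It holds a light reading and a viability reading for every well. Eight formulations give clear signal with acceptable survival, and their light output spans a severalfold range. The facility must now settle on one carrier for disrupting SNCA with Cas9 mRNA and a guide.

Most workers would sort by light output and advance the top two. That cut may discard the best editor. Luciferase, like GFP, reports the expression of a single transcript much shorter than Cas9 mRNA. Editing demands that the long message and a small guide both be active in one cell. Formulations may package, protect or release these RNAs differently, although the mechanism is unsettled. The effect of cargo can be large enough to turn a severalfold reporter advantage into a roughly twofold editing deficit. No saturation curve can correct for this, since such a curve preserves rank.

The deciding screen must therefore contain the editing RNAs.

1. Retain all eight tolerated formulations in small quantities. If capacity forces a cut, preserve chemical variety and include weak emitters.
2. Prepare each with equal masses of Cas9 mRNA and one chemically modified SNCA guide.
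3. Dose three or more wells at 125 ng total RNA per 20,000 cells in 100 µL. Dose another set at a lower level, where a ceiling on editing is less likely to mask differences.
4. Allow about two weeks for indels to accumulate, then assess survival and sequence the locus.
5. Calculate relative editing as the mean indel fraction of a candidate divided by that of a common reference formulation, with dose and time matched.
6. Verify the best tolerated editor using an independent particle batch and differentiation before a bulk purchase. Where batches vary as much as candidates do, prefer lower toxicity and cost.
7. Reopen the comparison whenever the payload changes. If siRNA is included, test against both nontargeting siRNA and Cas9 mRNA plus guide alone at equal total RNA, because it can beat the former yet trail the latter.

Direct evidence of reversal is sparse and concerns GFP. It gives no reason to favor weak emitters and no factor for converting light into indels. Plotting editing against luminescence will show whether the two agree for this panel.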